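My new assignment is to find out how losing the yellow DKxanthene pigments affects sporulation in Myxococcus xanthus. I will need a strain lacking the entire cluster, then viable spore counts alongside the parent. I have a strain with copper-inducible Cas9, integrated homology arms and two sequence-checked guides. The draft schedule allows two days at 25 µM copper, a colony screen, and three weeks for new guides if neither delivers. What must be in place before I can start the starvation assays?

The spore counts all depend on getting the mutant, and the step I'd change is going straight from an empty screen to new guides. A guide can give nothing under mild induction and still produce deletions after a short burst of copper far above what stops growth. That happens at the myxovirescin cluster, at roughly 1–2% of colonies. The examples are few, and I can't assume the DKxanthene locus behaves alike, so I'll check.

For a guide that fails, I'll split a copper-free preculture three ways: no copper, 25 µM for 48 hours, and 200 µM for about 4 hours. I don't know how many cells the burst will kill, so I'll spread extra copper-free plates and count survivors. I need about 300 colonies per treatment, since a couple of dozen would usually miss a 1% event. Colour can point me to candidates, but tan phase variants make PCR essential. I'll run it twice, because a few colonies could be a fluke.

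If survival is poor, I'll shorten the burst. Confirmed deletions go on to starvation assays, and a guide with ample survivors but no deletions gets replaced.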